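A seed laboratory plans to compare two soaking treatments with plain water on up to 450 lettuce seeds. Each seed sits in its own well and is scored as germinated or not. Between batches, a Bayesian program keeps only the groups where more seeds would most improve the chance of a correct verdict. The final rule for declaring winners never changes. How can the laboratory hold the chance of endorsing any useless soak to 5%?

Most people would calibrate a single-stage experiment with 450 seeds. But x germinations among n seeds give a Beta(1 + x, 1 + n − x) posterior, whose mean fluctuates roughly as 1/√n. Dropping by expected loss freezes n while leaving that group eligible. Early luck therefore persists, which probably explains why false positives can rise despite an unchanged total and final rule.

So increase n before any dropping. Simulate ineffective soaks with dropping and the total fixed, enlarging the first stage until at most 5% of runs endorse either soak. Only then tune the stopping threshold.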